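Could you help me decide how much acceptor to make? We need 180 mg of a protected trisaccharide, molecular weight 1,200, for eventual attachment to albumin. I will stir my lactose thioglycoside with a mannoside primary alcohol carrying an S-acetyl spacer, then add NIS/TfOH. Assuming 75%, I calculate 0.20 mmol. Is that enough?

Change the addition order first. Your spacer's thioester probably reacts with sulfur-seeking promoters, so premixing could waste nearly everything you make. Activate the donor alone at −78 °C with AgOTf (3 equivalents) and p-toluenesulfenyl chloride (1.0 equivalent). Add acceptor (0.9 equivalent) only after TLC shows the donor has gone, then warm to −20 °C. With the thiophile spent, yields can reach about 70%.

Precedent is narrow, so assume 50%: 180/(1,200 × 0.50) gives 0.30 mmol of acceptor. Revise that after a small pilot.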